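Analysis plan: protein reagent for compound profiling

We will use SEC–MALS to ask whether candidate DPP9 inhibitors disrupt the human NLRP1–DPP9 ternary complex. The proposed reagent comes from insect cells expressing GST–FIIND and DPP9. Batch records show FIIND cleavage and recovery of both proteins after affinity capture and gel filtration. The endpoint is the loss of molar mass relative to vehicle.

Autocleaved FIIND remains a single stable particle and sheds very little UPA. Because ternary assembly requires an additional free UPA, the proposed reagent probably contains only binary complex, despite its satisfactory records. That complex dissociates during SEC–MALS, so vehicle and treated samples would both read as DPP9 dimer, hiding active compounds.

We will therefore remake the reagent with a third virus encoding SUMO joined directly to UPA at residue 1213. Host proteases will uncover the native N-terminus. After GST capture and tag removal, we will collect gel filtration fractions free of void material and oligomers.

Each batch will be injected at 0.5–1 mg/ml, and the two parts of the expected double peak will be fitted separately. Acceptance requires a leading mass near 250–265 kDa. A mass of 190–200 kDa will be scored as unbound DPP9.

Experience varies among laboratories, so we will verify that omitting SUMO–UPA removes the heavier species before testing compounds. Pull-down will not serve as an endpoint, since binary binding survives even Val-boroPro.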